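# Checking activity when a drug seems to spare a trained task

Activity can fall without a detectable change in task performance. When you use a well-trained task to judge whether a dopamine antagonist is active or affects movement, measure activity too.

This split happens in male mice on a touchscreen progressive ratio task given sulpiride at 100 mg/kg intraperitoneally, 20 minutes before testing. Beam-break rates drop by roughly 30% at both ends of the chamber. Breakpoint (the last completed response requirement) shows no clear change, and neither do the usual motor controls, reward collection latency and post-reinforcement pause. Relying on those three measures, you would wrongly call the drug inactive.

## Why the measures can disagree

One possible explanation is that extensively trained, cued actions resist dopamine blockade while spontaneous movement stays vulnerable, as happens in other tasks. Another is that beam rates track pace, whereas breakpoint is an endpoint that a mildly slowed mouse can still reach.

## What to do

1. Record beam-break rates during the task itself. In the touchscreen chamber, use a front beam 6 cm from the screen and a rear beam 3 cm from the reward magazine.
2. Calculate each animal's percentage change from vehicle separately for front rate, rear rate, breakpoint and latencies. Slowing lowers rates but lengthens latencies.
3. Compare those changes, with confidence intervals. A clear fall in activity alone reveals a drug effect that the task measures miss. It doesn't show that performance is spared unless their intervals exclude a meaningful change.

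## How far it reaches

Sulpiride can also reduce locomotion before affecting place avoidance. But the split doesn't always appear, even in these mice. With raclopride at 0.3 mg/kg and 20 minutes, breakpoint and activity fall together. With sulpiride at 50 mg/kg and 40 minutes, breakpoint and front activity fall without a clear change at the rear. Delay is a likely but unestablished reason the sulpiride outcomes differ; running both delays side by side at one dose will settle it. Check first with other regimens or antagonists, briefly trained animals, lever tasks and females.

## When task measures are enough

A fall in breakpoint is enough to call a drug active, but doesn't tell you whether movement is affected. If your only question is whether a given dose and delay changes breakpoint, comparing it with vehicle answers that.

## The decision

Before calling a drug inactive or movement unaffected, analyse activity separately. If it falls while task measures hold, report that the drug reduced activity with no detected change in task performance at that dose and delay.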